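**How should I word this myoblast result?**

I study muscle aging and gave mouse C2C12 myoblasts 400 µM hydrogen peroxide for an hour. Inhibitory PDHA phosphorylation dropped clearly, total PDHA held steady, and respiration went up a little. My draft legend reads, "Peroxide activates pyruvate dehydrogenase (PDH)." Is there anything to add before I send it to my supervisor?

**Best answer:** People normally read less phosphorylation as more activity, but that overlooks a second switch. Peroxide reversibly oxidizes three cysteines on the E2 subunit, DLAT, which can inhibit even dephosphorylated PDH. Your activity most likely went down. The extra respiration could come from glutamine.

Repeat the exposure at a fixed cell density, isolate mitochondria with phosphatase inhibitors, and assay PDH activity per unit protein. Above all, check your buffers, including kit buffers, for reductants such as DTT. They could undo the inhibition before you measure it.

Then include cultures given dichloroacetate or Trolox. A deficit that survives kinase inhibition by dichloroacetate argues against phosphorylation as the cause, while Trolox rescue supports oxidation. Rerun respiration with and without a glutaminase inhibitor, expecting peroxide to lower it when glutaminase is blocked.

The evidence comes mainly from human lines, and labs disagree, so verify the direction in your mouse cells. For now, write: "Peroxide lowered inhibitory PDHA phosphorylation. PDH activity was not assayed and may have fallen through DLAT oxidation."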